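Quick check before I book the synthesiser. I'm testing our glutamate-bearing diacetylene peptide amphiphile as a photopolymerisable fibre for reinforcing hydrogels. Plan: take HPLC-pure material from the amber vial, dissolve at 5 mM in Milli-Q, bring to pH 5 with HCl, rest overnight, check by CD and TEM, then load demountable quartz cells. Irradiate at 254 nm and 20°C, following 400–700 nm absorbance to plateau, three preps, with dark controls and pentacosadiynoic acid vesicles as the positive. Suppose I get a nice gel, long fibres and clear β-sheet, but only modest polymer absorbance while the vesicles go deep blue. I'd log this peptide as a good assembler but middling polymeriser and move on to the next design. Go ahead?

Diacetylenes polymerise only when neighbouring rods sit at nearly the right spacing and tilt, roughly five ångströms apart and at about 45 degrees. So we should ask whether modest colour tells us about the molecule or about the particular packing we gave it.

Several simple explanations look unlikely. Pure material kept in amber, together with dark controls, argues against impurities or prior polymerisation. Blue vesicles show that the lamp works, and following absorbance to plateau addresses underexposure. Short-path demountable cells limit ultraviolet screening, and scanning from 400 to 700 nm captures both red and blue polymer. The vesicles are not a calibration for conversion, however, because their packing and absorption differ.

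What about the good gel, fibres and β-sheet? Those show assembly, but none establishes that the diacetylenes are aligned to react. Here the glutamates matter. At pH 5 they are likely to be partly ionised, and crowding within a fibre can shift their pKa upwards. Small changes in charge can alter twist, lateral spacing and chain mobility while leaving the fibres and CD spectrum looking much the same. More protonation might tighten the packing helpfully, or some extra charge might relax a rigid but unreactive arrangement. Three preparations at pH 5 would reproduce the same state without telling us whether it is the best one. We could therefore discard a good polymeriser because of one assembly condition.

Before logging that verdict or moving on, I would add one small pH series with the existing material, roughly pH 4 to 8, keeping concentration, resting time, path length and irradiation matched. If absorbance stays modest wherever it assembles, the middling label is fair. Until then, we can only say that it colours modestly at pH 5. I am fairly confident that pH could change the ranking, but unsure where the optimum lies.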